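Anyone mapping a protein would naturally assume that if deleting a hundred residues kills it, deleting four hundred will too. Yet activity sometimes comes partly back once the entire damaged region is gone. Possibly the leftover portion was misfolding or getting in the way.

In general, then, you can't fill in the untested part of a deletion series by extrapolation.

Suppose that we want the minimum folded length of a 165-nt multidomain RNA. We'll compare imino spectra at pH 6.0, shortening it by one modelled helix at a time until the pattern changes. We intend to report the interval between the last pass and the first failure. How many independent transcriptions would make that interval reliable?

Notice that we've counted every shorter, unmade fragment as a failure. Our first bad RNA may resemble the half-deleted protein, carrying a remnant, here probably a loose strand that mispairs. Replicates would reproduce that misfolding faithfully, and we'd grow confident in an interval that could be tens of nucleotides too high.

There needn't be a single threshold length, since native pairing can return further down. RNA adds its own complication: one nucleotide at an end can tip the fold, unforeseen by modelling or probing. So spend those transcriptions on different ends first. Run a 10-nt ladder, press on beyond the failures with asymmetric cuts, and inspect each imino spectrum for additions and losses. Resolve the transitions nucleotide by nucleotide. Then replicate the shortest clean fragment, overlay its NOESY on the parent's, and report it as the shortest found.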